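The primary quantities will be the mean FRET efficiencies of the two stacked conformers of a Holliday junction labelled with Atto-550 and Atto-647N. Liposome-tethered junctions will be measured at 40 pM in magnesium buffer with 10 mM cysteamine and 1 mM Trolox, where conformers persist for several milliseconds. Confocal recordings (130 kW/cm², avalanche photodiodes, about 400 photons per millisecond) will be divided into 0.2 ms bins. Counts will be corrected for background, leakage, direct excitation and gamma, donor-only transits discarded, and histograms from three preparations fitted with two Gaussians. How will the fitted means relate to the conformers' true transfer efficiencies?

Let's check the detectors first. At 400 photons per millisecond and a typical dead time of about 50 ns, we lose at most about 2% of counts. Only the difference between channels matters, so efficiency shifts by less than 0.005.

The dyes deserve a closer look. At 130 kW/cm², excitation could approach 10⁸ per second at the focus, and an acceptor that is already excited or dark cannot report transfer normally. With a detection efficiency of a few percent, though, our count rate implies roughly 1–2 × 10⁷ cycles per second over a transit. With a lifetime near 4 ns, the acceptor is busy around 5% of the time, lowering efficiency by roughly 0.01, or a few hundredths in the brightest bins. Long-lived triplet and radical states could do more harm, but cysteamine and Trolox rapidly return these dyes to the ground state, and donor-only transits are discarded. We would need acceptor losses of around a third to shift a mid-range efficiency by 0.1.

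Could binning blend the conformers? With dwells of several milliseconds, only about 5% of our 0.2 ms bins contain a transition, making a faint bridge between the peaks. Each bin holds about 80 photons, giving a shot-noise width near 0.05, which broadens the peaks with little effect on their centres.

We should therefore get fitted means close to the two true transfer efficiencies, within a few hundredths and comparable to the usual uncertainty in gamma.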